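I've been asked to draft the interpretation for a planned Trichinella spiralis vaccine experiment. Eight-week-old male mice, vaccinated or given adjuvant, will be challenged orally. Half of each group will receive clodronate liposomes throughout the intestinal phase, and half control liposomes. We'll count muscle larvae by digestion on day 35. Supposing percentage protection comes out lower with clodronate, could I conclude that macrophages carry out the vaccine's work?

I notice a long gap between the tissue damage and the count, in animals stripped of cells that help them cope with damage. Any such endpoint describes only those that endured the interval, and they may have had the mildest insult.

These worms invade the intestinal epithelium. If heavily infected, depleted controls die then, my denominator shrinks. Protection, calculated as 1 − (vaccinated mean / control mean), would fall even with immunity intact, and I'd credit macrophages with the wrong job.

I have grounds to check. Unvaccinated CCR2-deficient mice, which recruit monocytes poorly, can die with intestinal bleeding 7–9 days after 200 Heligmosomoides polygyrus larvae, although vaccinated ones live and clear them. Clodronate can cost even vaccinated mice their lives in that infection. Failed repair is only one possible explanation, and I can't assume Trichinella behaves alike.

So that percentage alone wouldn't support the claim. I'll request a small pilot of depleted mice, including unvaccinated, vaccinated and uninfected animals, under agreed humane endpoints. If there are losses, we'll take matched gut samples before their onset. I'll put survival beside every count and base the conclusion on vaccinated depleted versus vaccinated undepleted mice, flagging that comparison too if few survive.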